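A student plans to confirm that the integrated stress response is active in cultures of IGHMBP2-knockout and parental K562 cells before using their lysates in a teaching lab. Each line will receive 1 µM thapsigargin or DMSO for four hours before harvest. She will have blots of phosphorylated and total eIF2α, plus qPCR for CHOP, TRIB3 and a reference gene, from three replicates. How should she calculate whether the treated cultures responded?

Start from the source of the signal. Thapsigargin depletes calcium in the endoplasmic reticulum, activating PERK, which phosphorylates eIF2α. ATF4 translation then increases, and its target transcripts accumulate.

These markers can miss a small, persistent change. Untreated IGHMBP2-knockout K562 cells, for example, show modestly higher ATF4 translation readouts without detectable marker increases, and that comparison calls for a flow reporter. Here, four hours of thapsigargin supplies a strong, acute stress, well within the reach of blots and qPCR.

In the linear range, each band is proportional to the amount of its antigen loaded. Dividing phosphorylated by total eIF2α cancels loading and gives a ratio P. The response within each line is therefore P(thapsigargin)/P(DMSO).

Efficient PCR doubles its product every cycle, so starting abundance is proportional to 2^(−Ct). Subtracting the reference Ct from the target Ct corrects for input and gives ΔCt. Subtracting the DMSO ΔCt from the treated ΔCt gives ΔΔCt, and induction equals 2^(−ΔΔCt).

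She should run the assays as planned and accept reproducible increases in both as confirmation.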